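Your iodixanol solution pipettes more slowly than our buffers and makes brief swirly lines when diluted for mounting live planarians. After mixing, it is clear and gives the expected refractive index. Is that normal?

Yes, both are normal. Concentrated iodixanol is considerably more viscous than ordinary buffers, so it pipettes more slowly. The swirly lines, called schlieren, appear because light bends where liquids of different refractive index meet, and they vanish as the concentration evens out. A clear solution with the expected refractive index is ready to use.

A few habits make it easier to get the same result each time:

- Let the stock reach room temperature before pipetting, since it is thicker when cold, and invert the bottle a few times.
- Aspirate and dispense slowly, pausing for a second or two with the tip in the liquid. Reverse pipetting helps with small volumes.
- Mix until no lines are visible against a light, because the dense stock sinks to the bottom of the tube. Let any bubbles clear before mounting.
- Keep tubes capped and cover mounts promptly, as evaporation raises the refractive index.

When you add the planarians, carry over as little water as possible, or pass them through a spare drop of mounting medium first, so the final mix stays at the index you measured. You may see the same swirls briefly around an animal as the water on its surface mixes in. Just let them fade before you start imaging.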